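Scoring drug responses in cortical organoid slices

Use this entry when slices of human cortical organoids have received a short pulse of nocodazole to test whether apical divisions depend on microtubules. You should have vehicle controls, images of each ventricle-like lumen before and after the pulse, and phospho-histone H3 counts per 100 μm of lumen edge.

1. Trace each lumen edge between identical landmarks in both images. Nocodazole can thin mouse cortex and lengthen its apical edge around 1.2–1.3-fold, diluting mitoses by roughly 20%. Labs disagree, so check this in organoids.
2. Divide the treated fold change in length by the vehicle fold change, because culture alone may alter shape.
3. Multiply treated density by this factor before interpreting it, since spreading otherwise resembles lost divisions.
4. Record both densities and the factor with its uncertainty, because small remaining differences may be noise.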